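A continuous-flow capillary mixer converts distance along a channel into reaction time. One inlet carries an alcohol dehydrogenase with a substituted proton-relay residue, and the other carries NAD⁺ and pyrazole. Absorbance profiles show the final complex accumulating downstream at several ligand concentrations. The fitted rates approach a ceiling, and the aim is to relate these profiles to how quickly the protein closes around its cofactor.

Only binding steps get faster as ligand concentrations rise. With cofactor A, trap L and closed enzyme F, the profiles arise from:

E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺

At saturation, both binding delays vanish. Closure, with constant k_c, and the final chemistry, with constant k_x, remain. Neglecting reversal, the mean time to reach FAX is 1/k_c + 1/k_x, so the ceiling is roughly:

k_lim ≈ k_c·k_x/(k_c + k_x)

This approaches k_c only when k_x is much larger. If the relay substitution makes k_x small, the ceiling reports k_x, although the profiles still look exponential. The expression is also symmetric, so one trap cannot reveal which step is slow. However, changing traps alters k_x while leaving k_c fixed, which gives the procedure.

1. Vary the chemistry using pyrazole (deprotonation and adduct formation), trifluoroethanol (deprotonation only) and caprate (already ionized).

2. Image tryptophan fluorescence along the channel to sense closure, using 295 nm excitation and 320–340 nm emission. Vary A and L for mutant and wild type.

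3. Find each ceiling from k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Remove an undetermined K_ia term, and use a hyperbola when L has no effect.

4. Compare k_lim and k_lim/K_A between proteins. A deficit peculiar to one trap implicates its chemistry, while matching traps support the original reading.

5. Test any slow, trap-specific phase with phenol red in nearly unbuffered solution. Deprotonation should match proton release and quicken at higher pH.

6. Restore reversibility by numerically integrating the full scheme and fitting all the fastest trap's profiles together, with separate fluorescence factors for each species. Require dissociation constants consistent with steady-state values and closure constants compatible with the other traps.

The result assumes that trapping follows closure, and it remains an estimate because even the largest k_x is finite.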